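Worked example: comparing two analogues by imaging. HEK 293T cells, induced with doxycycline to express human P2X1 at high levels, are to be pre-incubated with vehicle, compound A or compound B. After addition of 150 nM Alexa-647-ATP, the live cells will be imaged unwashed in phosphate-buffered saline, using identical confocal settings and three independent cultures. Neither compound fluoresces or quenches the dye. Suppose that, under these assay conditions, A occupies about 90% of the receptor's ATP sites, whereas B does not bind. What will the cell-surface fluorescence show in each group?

I first want to know whether bound probe will be visible against an unwashed bath. At 150 nM there are about 90 molecules per cubic micrometre, or roughly 20 in a confocal volume. Strong expression might give a million sites per cell, roughly a thousand per square micrometre, putting a few hundred in that volume when it straddles the membrane. Fluorescent ATP binds P2X1 with nanomolar affinity, and desensitised receptors hold it tightly, so I expect high occupancy and a rim several times brighter than the bath.

Could the probe run out? Roughly 100,000 cells would carry 0.2 pmol of sites, against 45 pmol of probe in 300 µL, so depletion is negligible. Ectonucleotidases would have to destroy most of that excess to matter, which is unlikely over a few minutes, especially with little divalent cation present. Agonist-driven internalisation may move some signal inside, but prompt imaging at matched times should preserve the rim.

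I also wonder about probe sticking to membranes or other ATP-binding proteins, since that signal could survive A. To obscure the competition, it would have to rival hundreds of receptor-bound molecules per focal volume. This hydrophilic, negatively charged probe has little affinity for lipid and cannot reach the abundant ATP-binding proteins inside intact cells. Native surface sites are far fewer and mostly weaker, so I expect only a small background, which uninduced cells would measure. Dead cells may stain brightly but are easily excluded.

I therefore expect bright surface outlines with vehicle and essentially the same outlines with B. Since A's 90% occupancy applies under the assay conditions, it should cut the receptor-specific signal to roughly a tenth, leaving a faint or barely discernible rim. Raw intensity will fall by less than 90%, because the bath fluorescence remains in all three groups.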